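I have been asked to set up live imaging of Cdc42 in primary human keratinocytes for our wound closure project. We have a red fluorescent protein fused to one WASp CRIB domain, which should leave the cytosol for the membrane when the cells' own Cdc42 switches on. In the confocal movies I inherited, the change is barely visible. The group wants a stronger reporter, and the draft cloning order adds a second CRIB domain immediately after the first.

I should change that order. Repeating a domain adds avidity, and it works for rhotekin-based Rho sensors, but two adjacent WASp CRIB domains put the sensor on the plasma membrane before stimulation, even with a weak promoter. I could mistake that rim for active Cdc42 at the wound edge, and I would probably have less response left to measure.

Repetition may amplify weak phosphoinositide binding, although that is untested. The evidence for the rim is qualitative and limited to one construct in HeLa cells, so I need to look in keratinocytes myself.

1. I will keep the single-domain fusion and build two alternatives: a sandwich with the fluorescent protein between two CRIB domains, and one CRIB fused to dimericTomato. Both partly prevent prelocalization and relocate better than the single domain.

2. I will image each in unstimulated cells alongside free fluorescent protein, setting aside any with a strong rim. Everything else depends on this baseline.

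3. Using dim cells, since excess unbound sensor hides movement, I will recruit the ITSN1 catalytic region to the membrane with rapamycin and record for about five minutes.

4. I will subtract background and calculate cytosolic depletion as 100 × (1 − after/before). Rough expectations are 15% for the single domain, 20% for the sandwich and 30% for the dimer, so even a good sensor leaves the cytosol fairly bright.

5. I will confirm that the membrane-to-cytosol ratio rises, with a membrane marker to exclude shape changes.

6. I will substitute Rac and Rho activators, then test binding to constitutively active GTPases anchored in the nucleus, or on mitochondria if the sensor stays out of the nucleus.

The dimer is my first choice, although it can bind overexpressed active Rac1. If separating Cdc42 from Rac proves crucial, I will try an N-WASP CRIB sandwich. I cannot assume that either distinguishes Cdc42 from its closest relatives.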